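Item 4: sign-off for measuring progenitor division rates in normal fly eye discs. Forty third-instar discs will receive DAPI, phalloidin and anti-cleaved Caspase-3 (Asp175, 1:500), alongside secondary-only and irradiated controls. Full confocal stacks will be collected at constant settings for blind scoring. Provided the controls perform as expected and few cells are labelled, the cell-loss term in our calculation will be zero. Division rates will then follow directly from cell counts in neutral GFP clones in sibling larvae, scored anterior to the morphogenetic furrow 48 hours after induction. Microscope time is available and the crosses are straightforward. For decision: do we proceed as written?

Clone size after 48 hours reflects division minus loss, accumulated over the whole interval. Caspase staining measures something different, namely the fraction of cells passing through a detectable stage of death at the moment of fixation. That fraction is approximately the death rate multiplied by the time for which a dying cell remains visible, and nothing in the proposal measures that time.

The controls address other problems. Secondary-only discs reveal background, irradiated discs show that the antibody detects apoptosis, and full stacks scored blind guard against overlooked basal corpses and biased counting. None shows how quickly a normal disc removes its dying cells, and disc epithelia can extrude and engulf them within hours.

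As an illustration, suppose that 1% of cells are labelled. If each remains visible for ten hours, loss is 0.001 per hour, which is negligible beside net growth of about 0.058 per hour for a twelve-hour doubling time. If each remains visible for one hour, loss is 0.01 per hour. Clones then reach only about 62% of their loss-free size, and the division rate is underestimated by about 15%. The same sparse staining fits both cases. Scoring anterior to the furrow largely avoids differentiating cells, but does not remove this ambiguity.

Loss may really be small, but testing that requires a measurement that accumulates over the same 48 hours. Since the crosses are straightforward, parallel GFP clones can express the caspase inhibitor p35, with identical induction and scoring. Cells kept alive by p35 can stimulate proliferation or divide poorly, so any difference would be an approximate measure of apoptotic loss.

The plan should not be signed off as written, and should proceed with the p35 comparison added. If clone sizes and numbers per disc agree within the precision the calculation needs, apoptotic loss can reasonably be neglected. If protected clones are larger or more numerous, the loss term should stay, and the neutral counts should be reported as net growth rates.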